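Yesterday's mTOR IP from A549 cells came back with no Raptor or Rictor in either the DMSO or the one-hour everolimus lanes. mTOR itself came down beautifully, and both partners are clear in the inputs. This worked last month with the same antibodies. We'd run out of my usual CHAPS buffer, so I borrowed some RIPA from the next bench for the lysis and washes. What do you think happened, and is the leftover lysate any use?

The RIPA is almost certainly responsible. Its Triton or NP-40, deoxycholate and SDS strip Raptor and Rictor from mTOR, whereas CHAPS preserves both complexes. The proteins stay soluble and the antibody still binds, which explains your good inputs and mTOR pulldown. Since the DMSO lane failed too, this run says nothing about everolimus and the complexes.

The leftover lysate is no use for co-IP, because dilution or exchange into CHAPS won't reliably rebuild the complexes. It is fine for Westerns, though. If it contained phosphatase inhibitors and stayed cold, blot for phospho-S6K T389 and phospho-AKT S473 with their totals. Loss of phospho-S6K, with phospho-AKT steady or raised, would confirm that the drug worked.

For the repeat:

1. Make fresh buffer with 40 mM HEPES pH 7.5, 120 mM NaCl, 1 mM EDTA and 0.3% CHAPS, plus protease and phosphatase inhibitors. Borrow or wait for CHAPS, as ordinary 1% Triton or NP-40 buffers also break these complexes.
2. Treat fresh cells, rinse in cold PBS and lyse on ice for 20 minutes, using 0.5 to 1 mL per 10 cm dish. Avoid sonication, and clear at about 13,000 g for 10 minutes.
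3. Save an input, then rotate about 1 mg of unfrozen lysate with antibody for two hours at 4°C and with beads for another hour. Include an IgG control.
4. Wash three or four times in the same CHAPS buffer, since RIPA washes alone can remove the partners, and elute in sample buffer.

If the partners are still missing from the DMSO lane, check the CHAPS and salt concentrations, then try crosslinking the cells with DSP before lysis and eluting in reducing sample buffer.

Once it works, expect less Raptor in the everolimus lane, because rapalogs weaken its association with mTOR. Short treatments can also lower Rictor recovery while phospho-AKT holds steady, since a co-IP measures only what survives extraction. That may not happen at one hour in your cells and buffer, but normalize both partners to precipitated mTOR across replicates rather than using Rictor as an unchanging control.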